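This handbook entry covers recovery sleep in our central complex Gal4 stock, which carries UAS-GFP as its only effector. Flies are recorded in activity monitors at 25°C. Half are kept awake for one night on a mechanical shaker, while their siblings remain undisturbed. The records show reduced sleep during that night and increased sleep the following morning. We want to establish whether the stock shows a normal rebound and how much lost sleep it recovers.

Opposite changes in sleep need extra care when they follow activation through a Gal4 driver, because brain cells may cause one phase and ventral nerve cord cells the other. That calls for repeating the experiment with tsh-Gal80. Here Gal4 only produces GFP, and the shaker causes the sleep loss. No labelled cells are being activated through the driver, so removing cord expression would answer nothing. Use the ordinary rebound analysis.

1. Confirm that both groups match in age, sex, food and lighting, because each can affect sleep independently of deprivation.
2. Score sleep as at least five minutes without activity, and exclude dead flies by the same rule in both groups. A dead fly otherwise looks like an excellent sleeper.
3. Take each fly's baseline from the same clock hours on the preceding day. Sleep varies strongly across the day, so unmatched windows create false changes.
4. For the shaken night, calculate (shaken sleep − its baseline) − (undisturbed sleep − its baseline). Reverse the sign to obtain sleep lost. This verifies that deprivation worked and supplies the denominator for recovery.
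5. Apply the same formula to a recovery window fixed in advance, such as the first twelve hours, to obtain sleep gained. Subtracting the undisturbed change removes drift shared by both groups.
6. Compare the changes from baseline between groups and report the difference with a confidence interval. This tests the rebound directly.
7. Divide sleep gained by sleep lost and multiply by 100. Flies commonly recover only part of their loss, so compare the percentage with a background-matched reference stock treated the same way.
8. Check that waking activity is normal and that resting flies can be roused, since injury from shaking can also cause inactivity.

If these checks pass and sleep rises relative to the undisturbed siblings, report the increase as rebound after deprivation. No additional crosses are needed.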